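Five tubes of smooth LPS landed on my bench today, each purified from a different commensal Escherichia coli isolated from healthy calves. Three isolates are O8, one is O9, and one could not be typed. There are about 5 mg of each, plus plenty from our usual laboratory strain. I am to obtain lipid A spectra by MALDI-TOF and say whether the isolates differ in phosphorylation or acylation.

Sharing a species does not guarantee that these will all hydrolyze alike. A resistant strain could need around four times the acid, SDS and time, yet give a tidy spectrum from whatever fraction cleaved. Nobody knows how common that is, so I will allow two extra days and test all five.

Small portions, with our usual strain as a control, get 1% acetic acid and 1% SDS for an hour at 100°C. On silver-stained SDS-PAGE, I will load equal treated and untreated amounts, plus a one-tenth untreated load. A ladder weaker than that last lane means about 90% cleavage or more.

Any stubborn isolate moves to 2% of both reagents, then 4% if needed, with hourly gel samples over four hours. Its main sample gets the gentlest treatment that clears the ladder, while the others stay at standard conditions.

After escalating, I will compare spectra with a fresh LPS preparation hydrolyzed in 1 M acetic acid (100°C, 1.5 to 4 hours). Our usual strain will also get the harsher treatment, to expose artificial phosphate or acyl losses. My report will list each isolate's conditions.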